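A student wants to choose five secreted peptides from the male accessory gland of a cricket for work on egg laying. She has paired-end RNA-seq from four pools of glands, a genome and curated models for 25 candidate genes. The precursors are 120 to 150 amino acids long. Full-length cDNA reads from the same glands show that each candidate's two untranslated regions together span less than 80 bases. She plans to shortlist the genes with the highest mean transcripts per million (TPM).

**1. When can whole-transcript TPM give a misleading ranking of peptide genes?**

It can mislead when a short coding sequence (CDS) is attached to a long 3′ untranslated region (UTR) with much deeper coverage. Most of the gene's reads then come from sequence that encodes no peptide, so a barely produced peptide can rank near the top. Dividing by transcript length does not help, because the coverage is uneven. Such genes should be ranked by CDS depth, which is the number of aligned bases within the CDS divided by its length.

**2. Does that concern apply to these cricket genes?**

No. Their coding sequences are about 360 to 450 bases long, and their UTRs total less than 80 bases. More than four fifths of each transcript is therefore coding, and there is no long UTR in which reads could accumulate. Because the transcript ends come from full-length reads of the same tissue, the short UTRs are not just a guess by annotation software. Whole-transcript TPM already measures mostly coding RNA, so her plan is sound.

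**3. How should she produce and interpret the shortlist?**

She should check read quality, trim adapters and quantify each pool against the complete transcriptome, sharing ambiguous reads among their possible sources and grouping paralogues that cannot be distinguished. For each transcript, the software divides the fragment count by the effective length. TPM is one million times that rate divided by the sum of all transcripts' rates.

She should then sum isoforms for each gene, average across the four pools and take the top five candidates, checking that none owes its place to a single pool. The result ranks RNA abundance. Translation, processing and stability also affect peptide amounts, so mass spectrometry of the secretion would be a useful confirmation.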